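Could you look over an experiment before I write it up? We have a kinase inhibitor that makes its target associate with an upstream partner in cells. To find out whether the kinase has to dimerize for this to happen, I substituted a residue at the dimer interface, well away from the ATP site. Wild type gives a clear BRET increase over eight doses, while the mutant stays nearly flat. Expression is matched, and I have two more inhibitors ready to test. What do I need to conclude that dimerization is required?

You first need to know whether the mutant still binds your inhibitor normally. An interface substitution can weaken binding at a distant pocket, probably because the two are conformationally coupled. A mutant carrying too little drug could give your flat curve even at matched expression. Follow this plan separately for all three compounds.

1. Purify both kinase domains and measure binding. This step matters most. For time-resolved FRET, label each protein with a europium anti-tag antibody, determine its own Kd for a fluorescent ATP-site tracer, and displace the tracer with inhibitor. Calculate Ki = IC50 / (1 + [tracer]/tracer Kd). The formula assumes little ligand depletion, so use less protein if the IC50 approaches the protein concentration.

2. Measure drug-induced dimerization of both proteins by kinase-domain BRET across your association doses. Some inhibitors can still dimerize an interface mutant.

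3. Calculate mutant-to-wild-type ratios for Ki, dimerization EC50 and association EC50, and compare unnormalized amplitudes. Where binding is weaker, extend the doses accordingly, because your flat line may be the foot of a shifted curve.

4. Read the results together. With binding preserved and dimers eliminated, a lost response supports dependence and a retained one supports independence. Weaker binding confounds a loss unless both proteins are demonstrably saturated. Persistent dimers make a retained response inconclusive. Even a cellular shift far larger than the binding shift is only suggestive until you confirm comparable occupancy in cells, so do not use the Ki ratio as a correction factor.

5. Test whether a dimer-enhancing mutation raises association without drug, and whether dimerization and association potencies correlate across compounds. These checks can support a contribution, but cannot prove necessity.

If no mutant passes both the binding and dimerization controls, report your curves and say that the requirement remains unresolved.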